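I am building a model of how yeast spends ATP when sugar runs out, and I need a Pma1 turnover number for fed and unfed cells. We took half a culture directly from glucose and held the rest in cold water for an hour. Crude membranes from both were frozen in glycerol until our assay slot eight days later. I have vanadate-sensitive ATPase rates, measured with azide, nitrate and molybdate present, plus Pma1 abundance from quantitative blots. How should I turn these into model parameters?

Dividing those rates by abundance would build handling damage into your model. Glucose withdrawal leaves roughly a fifth of Pma1 activity, which is the effect you want to capture. Freezer storage then costs about half, possibly more, even with glycerol. Your unfed signal may therefore consist wholly of oligomycin-sensitive enzymes, which respond to vanadate and escape your three other inhibitors.

Repeat both treatments and assay the membranes the day you isolate them, reserving separate portions for protein assays and blots. Give each sample uninhibited wells, wells with 400 µM vanadate and wells with 40 µM oligomycin. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate. This requires a strain without oligomycin-resistant transporter variants.

Divide the corrected rate in nmol/min/mg by nmol Pma1 per mg, then by 60, to get turnovers per second. If a rate falls within replicate scatter, call it undetectable and give the model only an upper bound.

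These approximate losses are known only for crude membranes kept at −20 °C and assayed at pH 7.5. Compare fresh and thawed portions before reusing any old values.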